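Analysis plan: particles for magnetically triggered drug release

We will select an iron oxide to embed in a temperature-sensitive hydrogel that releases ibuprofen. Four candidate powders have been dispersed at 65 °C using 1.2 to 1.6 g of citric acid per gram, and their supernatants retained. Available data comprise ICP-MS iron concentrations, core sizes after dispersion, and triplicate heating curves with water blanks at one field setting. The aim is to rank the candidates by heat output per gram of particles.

The customary calculation would divide power by the ICP-MS iron mass. We will not rank on that basis, because warm citric acid can leave around half the iron as complexes and ultrasmall fragments that produce almost no heat. That share may differ among candidates, so each will be normalized to its own magnetic oxide content.

1. A sealed aliquot of each supernatant, of known volume, will be frozen at 250 K and its moment measured in fields up to 5 T.

2. After subtraction of the water and holder signals, a line fitted at high field will be extrapolated to zero field. Its intercept, the spontaneous moment m₀, excludes the paramagnetic contribution present in the highest-field reading.

3. Specific magnetization σ will be assigned for bare cores of the post-treatment size, about 50 A·m²/kg at 7–8 nm. Bulk values would exaggerate performance. Any coated-powder value will be corrected for its coating.

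4. Magnetic oxide concentration will be c = m₀/(σ × aliquot volume), which in SI units is numerically equal to mg/mL.

5. Power will be sample heat capacity × dT/dt, adjusted for the blank and heat loss. Dividing by c × heated volume, expressed in grams, will give the specific loss power used for ranking.

6. As a cross-check, we will calculate the magnetic fraction F = 0.70c/(ICP-MS iron concentration). Citrate-free dispersions of the powders should yield F near one, and any failure will prompt a review of σ and the calibrations. Where F is low, we will look for a positive high-field slope and a low-temperature rise in field-cooled magnetization. These signs cannot cleanly separate dissolved iron from ultrasmall particles.

Results will list σ, F, frequency and field amplitude, with the uncertainty in σ carried proportionally into specific loss power. Heating per total iron will be tabulated separately, since it describes output per administered iron dose.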